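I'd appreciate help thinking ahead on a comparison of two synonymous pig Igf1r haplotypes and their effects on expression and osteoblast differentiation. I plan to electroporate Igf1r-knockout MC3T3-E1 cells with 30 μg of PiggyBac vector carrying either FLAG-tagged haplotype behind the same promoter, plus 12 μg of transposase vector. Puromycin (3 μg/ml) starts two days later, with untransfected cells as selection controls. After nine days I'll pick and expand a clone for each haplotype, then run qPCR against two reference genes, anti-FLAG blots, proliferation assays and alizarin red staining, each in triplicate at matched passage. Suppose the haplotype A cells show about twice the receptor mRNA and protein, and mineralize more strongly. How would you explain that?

Synonymous changes can alter mRNA stability or translation, but with one clone each, haplotype is inseparable from clone. PiggyBac inserts variable numbers of copies at different sites, which easily produces twofold expression differences. MC3T3-E1 subclones also vary widely in mineralization regardless of the transgene. Your triplicates only remeasure those same two clones.

Compare several independently transfected pools or multiple clones per haplotype, measuring copy number, or preferably insert single copies at one defined locus. If the difference persists, test mRNA decay.

As designed, the result could just as well reflect copy number, insertion site and clonal variation, so you could not attribute it to haplotype A.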